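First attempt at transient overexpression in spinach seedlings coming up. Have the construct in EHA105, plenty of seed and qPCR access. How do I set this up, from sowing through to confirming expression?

I'd vacuum-infiltrate young seedlings and sample three days later. Spinach is less predictable than Nicotiana benthamiana, so treat these settings as a pilot and include an intron-GUS or RUBY reporter to see delivery.

1. Soak seed overnight, sow generously in vermiculite and grow at 18 to 20 °C under short days. Use seedlings with expanded cotyledons, roughly 10 to 14 days old.
2. Streak EHA105 about four days ahead on rifampicin plus your vector's antibiotic. Confirm a colony by PCR and grow it overnight at 28 °C.
3. Resuspend to OD600 0.5 in 10 mM MES (pH 5.6), 10 mM MgCl2 and 200 µM acetosyringone. Leave for two to three hours at room temperature, then add 0.01% Silwet L-77.
4. Set up construct, empty vector and reporter groups, each with at least three pools of five to ten seedlings.
5. Submerge the shoots, apply about 80 kPa of vacuum for two to five minutes and release slowly. Repeat if the cotyledons don't look water-soaked.
6. Blot, replant and keep humid and dark at about 22 °C for a day, then return to the light.
7. Rinse and snap-freeze cotyledons on day three, adding days two and five if you have spare plants. Keep hypocotyls and roots out, since expression can be largely confined to one organ and the rest would dilute it. Cotyledons are the best guess for spinach, but confirm this on whole reporter seedlings.
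8. Extract RNA, treat with DNase and run qPCR with no-RT controls for every sample, since Agrobacterium plasmid carryover readily mimics expression. Aim for no-RT signals at least five cycles later. Normalize to two references, such as actin and GAPDH, after checking their stability, and compare with empty vector.

If the construct has an intron, use primers across the splice junction to exclude bacterial transcripts too. If it's tagged, a western blot will confirm protein.

If the reporter is weak, try younger seedlings, OD600 0.8 to 1.0, co-infiltrating p19, another cultivar or GV3101. If seedlings collapse, reduce the OD and Silwet. Syringe infiltration of young true leaves works without a pump, and protoplasts are a good fallback for short cellular assays.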